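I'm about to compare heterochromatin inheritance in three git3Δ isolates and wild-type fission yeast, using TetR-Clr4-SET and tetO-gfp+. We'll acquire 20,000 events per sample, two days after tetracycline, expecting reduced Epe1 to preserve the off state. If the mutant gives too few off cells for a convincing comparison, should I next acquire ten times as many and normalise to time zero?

More events improve precision, but they don't tell you when a shortage arose. With a perturbation that is present from the outset, scarce survivors can mean either rapid loss or a poor start. Normalising adjusts the head count while assuming that the starters were equivalent. Here the starters are git3Δ cells inside the off gate, whose chromatin may differ from that of silenced wild type. A small denominator also makes the ratio erratic, so you could report either weak or strong memory without grounds.

Expect a poor start. For reasons still unknown, git3Δ and low glucose impair silencing of this reporter while the tether is still bound. They increase spreading at a native boundary, yet they don't behave like epe1Δ here.

Your next experiment should omit tetracycline. The evidence is slim, so examine all three isolates, overlaying their distributions on silenced wild-type and unsilenced controls, with the gate at the 99th percentile of GFP-negative cells. A shifted baseline should be reported as an initial silencing defect, which doesn't show that memory is absent. If you see a separate off peak, consider sorting it before release, testing H3K9 methylation by ChIP, and growing it with and without tetracycline while counting doublings. Whatever you learn will apply to that subpopulation alone.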